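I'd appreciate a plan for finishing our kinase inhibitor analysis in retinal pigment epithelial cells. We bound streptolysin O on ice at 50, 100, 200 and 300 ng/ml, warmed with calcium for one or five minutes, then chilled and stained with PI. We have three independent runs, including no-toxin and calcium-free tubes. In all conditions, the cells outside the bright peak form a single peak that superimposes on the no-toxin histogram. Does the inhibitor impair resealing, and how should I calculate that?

Use an ordinary valley gate. It misleads when incompletely sealed cells take up a little dye, displacing the dim peak or filling the space above it. Such data need a cutoff at the upper limit of the no-toxin population. Your nonbright cells are indistinguishable from unwounded ones, even at one minute and the highest dose, so there is no such group for the valley gate to miss.

1. Select single cells and remove debris in the same way for every file, taking care to retain permeabilized cells, whose scatter may change.

2. Position the gate in the gap between the peaks. Confirm that the calcium-free bright peak lies above it, then leave it unchanged across treatments and doses within each run.

3. Correct for cells that were already dead. Percentage failure is 100 × (P − P₀)/(100 − P₀), where P is the bright percentage in the wounded tube and P₀ comes from the matching no-toxin tube. Give inhibitor and vehicle their own P₀ values.

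4. Graph failure against dose for each recovery time, treating each run as one replicate. The most informative doses are those where vehicle cells mostly recover but losses have begun.

5. Read the two times together. Extra bright cells at one minute alone suggest slower repair, whereas an excess remaining at five suggests more lasting failure.

6. Compare the calcium-free tubes, preferably at a dose that leaves some cells unstained. If the inhibitor increases permeabilization there, greater wounding could explain an apparent repair effect.

7. Confirm any difference by microscopy of attached cells.

Laboratories have had mixed results on how much gate placement matters, so repeat your overlay check whenever you change cells or toxin batch. For these runs, the corrected bright fraction is the right measure.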